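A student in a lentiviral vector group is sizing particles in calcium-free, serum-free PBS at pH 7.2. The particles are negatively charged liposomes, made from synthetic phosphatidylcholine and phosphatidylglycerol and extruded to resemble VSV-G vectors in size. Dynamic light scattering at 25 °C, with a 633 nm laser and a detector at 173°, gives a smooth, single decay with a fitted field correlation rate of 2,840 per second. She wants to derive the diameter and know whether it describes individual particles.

Most people would convert the decay rate to a diffusion coefficient and read the resulting diameter as that of one particle. Here that is right, as following the signal from its source shows.

1. Brownian motion changes the distances between particles, so their scattered light interferes and flickers. The length scale probed is set by q = (4πn/λ) sin(θ/2). With refractive index n = 1.33 and the stated optics, q is 2.64 × 10⁷ per metre.
2. As particles diffuse, the pattern loses its resemblance to its earlier self. For one population, the field correlation falls as exp(−Γt), where Γ = Dq². The intensity correlation decays twice as fast, but the student already has the field rate.
3. Rearranging gives D = Γ/q², or about 4.1 × 10⁻¹² m²/s.
4. Thermal motion works against viscous drag, giving D = kT/(3πηd), where k is Boltzmann's constant. At 298 K and a viscosity η of about 0.89 mPa·s, the diameter d is about 120 nm.
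5. This diameter belongs to whatever moves as one unit, so the last step is to ask what that unit is.

For purified VSV-G vector, the unit can be a cluster. When serum protein is scarce relative to virus, virions can associate even in neutral, calcium-free buffer, producing a peak near 400-500 nm that disperses as serum is added. The contact appears to involve envelope glycans, although that explanation is less certain than the clustering.

These liposomes are made from two phospholipids and carry no viral envelope protein or glycans. They share the vector's size and buffer but lack its sticky surface, and their single decay corresponds to the size they were made to have. A serum titration is unnecessary. The student should run her usual buffer blank and replicates, then report individual liposomes with a hydrodynamic diameter of about 120 nm.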